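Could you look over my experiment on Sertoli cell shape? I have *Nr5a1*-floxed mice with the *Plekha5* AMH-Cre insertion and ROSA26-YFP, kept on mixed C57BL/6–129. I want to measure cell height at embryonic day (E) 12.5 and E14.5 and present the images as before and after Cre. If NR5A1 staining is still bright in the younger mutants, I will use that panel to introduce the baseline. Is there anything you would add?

Your baseline rests on NR5A1 staining, which can stay positive after Cre acts. In your strain, essentially all Sertoli cells express YFP by E12.5, unexpectedly early, yet they keep NR5A1 then and lose it by E13.5.

Not every lab sees the same timing, so compare YFP immunostaining at E12.5 and E14.5 in your own Cre-positive reporter embryos with wild-type *Nr5a1*. Separately, co-stain NR5A1 and YFP in mutants and those controls at E12.5 and E13.5. If even some Sertoli cells are YFP-positive at E12.5, take "before Cre" off that panel.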